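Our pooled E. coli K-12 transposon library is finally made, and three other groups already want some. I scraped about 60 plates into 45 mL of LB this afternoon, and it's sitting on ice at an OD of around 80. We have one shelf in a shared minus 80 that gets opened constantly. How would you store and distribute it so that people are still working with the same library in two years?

Freeze it all tonight as single-use aliquots, and give everyone tubes from this one batch. Regrowth and repeated thawing are what change a library most.

1. Add 15 mL of cold, sterile 60% glycerol to give 60 mL at 15% glycerol and an OD of about 60. Mix until no clumps remain, and keep swirling as you dispense.
2. Make about 100 working aliquots of 200 µL and 35 masters of 1 mL in labeled screw-cap tubes. Each working tube holds roughly 10 billion cells, which is ample even for a million mutants.
3. Pellet some of the remainder for DNA. Sequencing its insertion junctions gives everyone a common reference.
4. Freeze the tubes on dry ice and box them at the back of your shelf, surrounded by frozen packs to buffer the door openings. Keep masters in their own box so they never come out during a search.
5. Move at least half the masters to a rarely opened, alarmed minus 80 on separate power, or to vapor-phase liquid nitrogen. Freezer failure is a bigger risk than the door.
6. Titer one tube in a few days, with and without antibiotic, and repeat every six months. If counts fall severalfold, resequence and switch to the backup stock.

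Send each group about ten working tubes and two masters on dry ice, which also gives you off-site backups. Include the strain, transposon, marker, titer and estimated complexity, along with a short protocol. They should thaw a tube once, carry at least 100 viable cells per mutant (preferably 1,000) through every step, and sequence their own starting sample in each experiment.

If working tubes run low, expand a whole master in about 500 mL of selective LB, which starts it near OD 0.1, and harvest after three or four doublings. Label that as a second-generation batch and compare it with the reference, since slow growers will have slipped a little.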